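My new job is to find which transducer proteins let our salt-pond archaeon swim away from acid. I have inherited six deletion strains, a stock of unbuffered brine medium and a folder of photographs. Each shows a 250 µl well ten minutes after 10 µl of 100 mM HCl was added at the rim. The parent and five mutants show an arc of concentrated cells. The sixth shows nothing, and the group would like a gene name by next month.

The natural first move is to complement the sixth strain. But rescue would not tell me whether it misses gradients or just behaves differently in acidified brine. The mixed dose is 100 × 10 / 260, or about 3.8 mM, so I will titrate fresh and spent medium to see how far pH falls.

The real test needs an unchanged background. I will leak 25–100 mM HCl from a microinjection needle at around 0.4 picoliters per minute into 270 µl, checking that flow moves no cells. I will film at 30 frames per second from five seconds before insertion to 30 seconds after, extending that if the parent proves slow. For at least three movies per strain, I will plot swimmers as a percentage of their pre-insertion mean, alongside a motile, nonchemotactic control.

I also need combined knockouts, since redundant sensors could be hiding among the five normal-looking strains.

This warning comes from one bacterial species, so the arcs may yet prove right. Until I compare the assays, the sixth gene's role in gradient sensing stays unresolved.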